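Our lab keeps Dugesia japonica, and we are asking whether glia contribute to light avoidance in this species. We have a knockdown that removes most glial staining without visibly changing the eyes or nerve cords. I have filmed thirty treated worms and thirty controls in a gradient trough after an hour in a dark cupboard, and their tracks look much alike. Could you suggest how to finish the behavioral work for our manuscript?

Before reporting normal behavior, find out how these animals cope with prolonged stimulation. An hour in the cupboard leaves them rested, and that is when glia-depleted planarians can look almost normal.

1. Establish a challenge on spare controls. Begin with 20 continuous minutes at 50 to 100 rpm, with an LED shining from 25 to 30 centimeters. Watch for warming, and ease off if their light avoidance weakens. Support for this approach is narrow, and your species needs its own pilot.
2. Film both groups for five minutes from the trough's midpoint, apply the challenge, and film again straight away. Skip the cupboard, since they might recover there.
3. Log positions each minute, giving darker zones higher scores. Include worms that never get across.
4. Estimate (treated after − treated before) − (control after − control before), accounting for batch and repeated measures. A value below zero points to a deficit that stimulation uncovers.

Run some unshaken worms twice to check for repetition effects. In the manuscript, acknowledge that your knockdown might also affect other tissues.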